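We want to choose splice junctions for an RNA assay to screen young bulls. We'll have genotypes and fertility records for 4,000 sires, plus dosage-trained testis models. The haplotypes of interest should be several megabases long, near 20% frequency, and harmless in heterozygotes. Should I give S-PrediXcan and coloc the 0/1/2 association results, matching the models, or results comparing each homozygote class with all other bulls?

You are joining two relationships that needn't have the same shape: cause to intermediate, and cause to outcome. An intermediate can rise evenly while the outcome changes only at the top level. Forcing both into straight lines for consistency sacrifices information about the outcome.

Junction usage is your evenly rising intermediate, and fertility drops only with the second copy. At your frequency, matching the codings would cost about two thirds of the chi-square signal. Useful junctions could be left off the assay because their loci looked unrelated to fertility.

Take your second option for these haplotypes. The dosage weights identify which haplotype changes splicing, the recessive statistics identify which lowers fertility, and the summary form of S-PrediXcan lets you combine them. Regressing fertility directly on predicted junction usage would just make the test additive again.

For each variant, fit 1/0/0 and 0/0/1 and carry forward whichever has the smaller P value. Invert the sign of 1/0/0 effects, or you may misread which direction of splicing is unfavourable. Run 0/1/2 too, to confirm that the recessive peaks are the stronger ones. Then send the recessive results, with no P value cutoff, to both programs. The junction P values will be approximate and may be optimistic, so shortlist only intron clusters that pass Bonferroni correction and also reach PP.H4 above 0.8.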